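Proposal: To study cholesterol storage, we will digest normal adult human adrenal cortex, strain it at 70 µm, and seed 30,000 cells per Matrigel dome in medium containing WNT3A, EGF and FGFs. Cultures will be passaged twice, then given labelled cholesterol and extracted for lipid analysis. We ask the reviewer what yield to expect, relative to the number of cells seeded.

Review: Expect a poor one. The proposal disperses cells with little capacity for division and then fixes them in position. That arrangement works when one stem cell can produce a whole organoid. When organoids arise by cells joining their neighbours, a gel probably prevents the encounters on which they depend.

Adult adrenocortical cells form organoids in this second way. In domes they grow adherently, and most are lost at passaging, so two passages could leave less material than was seeded. Any lipid profile would describe a small remnant. The evidence comes from one laboratory and doesn't support a numerical estimate of the loss.

These cells should be allowed to self-assemble in suspension, without matrix. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, wash twice with PBS, and seed about 30,000 cells per well directly in medium. Feed every three days, retaining the aggregates. You can then expect floating organoids within a week, abundant lipid droplets, and rapid expansion until about passage three, which covers the planned labelling.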